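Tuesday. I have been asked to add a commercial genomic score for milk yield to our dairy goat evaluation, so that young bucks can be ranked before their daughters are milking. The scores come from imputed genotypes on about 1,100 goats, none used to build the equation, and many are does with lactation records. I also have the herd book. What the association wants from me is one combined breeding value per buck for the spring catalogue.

The obvious move is to enter the score as a correlated trait with zero residual, since it is just summed markers. But imputation and herd book errors would then count as inherited merit, distorting its weight in every ranking. I will first run bivariate pedigree REML, estimating both residual variances and, because does have both records, their covariance. Those estimates go into the evaluation. I will fix the score's residual near zero only if it converges there. My concern is theoretical, so I will compare buck rankings under both models.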